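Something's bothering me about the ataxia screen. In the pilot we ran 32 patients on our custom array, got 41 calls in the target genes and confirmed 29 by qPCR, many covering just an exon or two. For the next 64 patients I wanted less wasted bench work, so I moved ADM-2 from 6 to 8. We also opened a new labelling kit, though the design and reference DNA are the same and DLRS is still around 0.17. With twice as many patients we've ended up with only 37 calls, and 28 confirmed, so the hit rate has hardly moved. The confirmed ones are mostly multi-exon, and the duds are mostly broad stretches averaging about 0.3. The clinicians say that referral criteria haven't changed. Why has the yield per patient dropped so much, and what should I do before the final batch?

Raising ADM-2 to 8 has most likely removed your small, real variants. The score grows with amplitude and roughly the square root of probe number, so a true single-exon change can fall below 8 while a broad, shallow artefact still passes. That fits confirmed calls halving from 0.91 to 0.44 per patient, with mostly multi-exon events surviving.

You can check without bench work by reanalysing the pilot at 8 and counting how many of the 29 confirmed calls disappear. Losing about half would explain the whole drop.

Then reanalyse all 96 at 6 with Fuzzy Zero off, keeping calls with at least two probes and an absolute mean log2 ratio above 0.3. Cut the duds by requiring a third of the probes (two in a three-probe call) to reach +0.5 for gains or -0.8 for losses, which shallow artefacts seldom do. Heterozygous deletions ideally sit at -1 and duplications at +0.58, but ratios are often compressed, so tune the cutoffs against your qPCR results to keep the weakest real variants. This filter won't suit mosaics. Turn on GC correction too, as those broad stretches may be waves. Inspect every profile with a second reader, including uncalled target genes, since even 6 misses some small events. Confirm the new calls, and don't regard any of the 64 as negative until that's done.

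The kit is a less likely cause with DLRS unchanged. If the small calls don't return at 6, relabel two pilot samples carrying small confirmed variants with the new kit, and change lots if their ratios have shrunk. Otherwise, run the final batch at 6 with the filter, including a known single-exon positive.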